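Lipids may escape into the surrounding oil when tiny dye-labelled lipid vesicles are fused inside droplets. The finished vesicles have lost more of their dye and neutral lipid than of their main charged lipid, possibly by that route, so the starting recipe no longer describes them.

Brain imagers discard material deliberately, cutting corrupted frames from scans. Motion in the surviving frames can look harmless while estimates of connections between regions still depend on how much was cut. The mechanisms differ, but both results are shaped by what went missing.

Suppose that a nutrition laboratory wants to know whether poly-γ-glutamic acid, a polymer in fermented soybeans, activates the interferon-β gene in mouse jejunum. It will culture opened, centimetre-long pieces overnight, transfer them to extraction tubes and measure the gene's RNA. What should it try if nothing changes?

The counterpart of the oil and the deleted frames is the culture fluid. In the neighbouring ileum, the lining's fingerlike villi fall off overnight and can take the entire detectable response with them. If jejunum behaves similarly, an active polymer could be dismissed.

To find out, the laboratory should repeat the culture and centrifuge the fluid and rinses, trying 500 × g for five minutes at 4 °C. It should check the sediment for villi and measure its RNA separately, looking for a rise absent from the wall. Treated and control pieces from each mouse should also match for Peyer's patches, the gut's immune nodules, because ileal villi from pieces bearing them can react more strongly.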